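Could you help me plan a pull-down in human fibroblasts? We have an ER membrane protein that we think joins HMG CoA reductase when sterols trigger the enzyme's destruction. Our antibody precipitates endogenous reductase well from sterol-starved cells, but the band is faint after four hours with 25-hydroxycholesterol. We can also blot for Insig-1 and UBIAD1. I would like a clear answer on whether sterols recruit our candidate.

Most people would first add MG-132 to every dish to rescue that faint band. However, proteasome inhibition can weaken a real interaction while improving the controls. It can preserve reductase and raise bound Insig-1, yet lower bound UBIAD1. Treating both arms equally is no safeguard, because the drug may suppress the sterol response you want to measure. Protect the bait by harvesting early instead.

1. Deplete sterols for 16 hours in medium with 10% lipoprotein-poor serum, 10 µM compactin and 50 µM mevalonate.
2. Add vehicle or 1 µg/ml 25-hydroxycholesterol in that medium for 45 minutes at 37°C, with no proteasome inhibitor. This is the step that matters most. Leave out geranylgeraniol and extra mevalonate, since plentiful isoprenoids send UBIAD1 to the Golgi.
3. Lyse cold in 1% digitonin with protease inhibitors and precipitate reductase. Run the control IgG on sterol-treated lysate.
4. Blot for reductase, Insig-1, UBIAD1 and your candidate. Divide each background-subtracted partner signal by the precipitated reductase signal.
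5. Confirm that both Insig-1 and UBIAD1 rise with sterol, then see whether your candidate does.

Some reductase loss is acceptable, so pool more dishes if the band is weak. With material for only two conditions, keep both free of inhibitor. With enough for four, run vehicle and sterol each with and without MG-132, since some partners do benefit from it.

If you already have a negative from MG-132-treated cells, describe it as undetected in proteasome-inhibited cells until you have repeated it with and without the drug side by side.

The evidence for this effect is thin, and nobody should assume it applies to every partner. Stabilized reductase might make enough isoprenoid to displace UBIAD1, but that explanation is unproven. The four-arm design will show whether your own candidate is affected.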